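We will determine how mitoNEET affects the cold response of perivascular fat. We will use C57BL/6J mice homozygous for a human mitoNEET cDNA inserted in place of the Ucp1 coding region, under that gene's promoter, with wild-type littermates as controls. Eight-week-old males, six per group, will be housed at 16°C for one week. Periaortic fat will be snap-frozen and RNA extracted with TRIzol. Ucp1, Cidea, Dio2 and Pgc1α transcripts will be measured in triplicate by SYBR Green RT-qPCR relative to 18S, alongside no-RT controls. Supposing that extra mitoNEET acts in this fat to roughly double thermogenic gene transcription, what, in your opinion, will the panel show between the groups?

The design of the allele determines how this panel can be read. The mitoNEET cDNA replaces the Ucp1 coding region, and the mice are homozygous, so they have no intact Ucp1 gene. They are UCP1 knockouts that also express extra mitoNEET. Any increase in activity at the Ucp1 promoter will produce more mitoNEET transcript, and primers within the deleted region will have nothing to amplify. Primers in a retained untranslated region could give a signal, but it would come from the knock-in transcript.

Cidea, Dio2 and Pgc1α remain intact and can respond. However, mice lacking UCP1 cannot make heat normally in brown fat, and a week at 16°C is likely to increase sympathetic drive to that tissue. This can raise cold-responsive transcripts, particularly Dio2 and Pgc1α, without any help from mitoNEET. Wild-type littermates cannot separate the two effects.

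A transgene that leaves Ucp1 intact would answer your question more directly. Alternatively, compare the present mice with Ucp1-null controls, accepting that this tests mitoNEET in the absence of UCP1.

As designed, the panel will show Ucp1 abundant in wild types and essentially undetectable in knock-ins. The other three transcripts will probably be higher in knock-ins, though not necessarily twofold, and their rise cannot be assigned to mitoNEET alone.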